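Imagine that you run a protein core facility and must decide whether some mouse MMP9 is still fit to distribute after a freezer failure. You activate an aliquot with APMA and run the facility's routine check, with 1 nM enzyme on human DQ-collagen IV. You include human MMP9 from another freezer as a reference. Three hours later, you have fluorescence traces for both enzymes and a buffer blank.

Do not discard anything on the basis of that plate. Expect the human reference to rise and the mouse sample to follow the blank even if it survived, because active mouse MMP9 reportedly fails to digest human collagen IV detectably at this concentration. Support for that is slim, so check it with an undamaged mouse aliquot.

To judge your stock, run the thawed and undamaged mouse enzymes at 1 nM on 25 µg/ml DQ-gelatin for 30 minutes. Compare their blank-subtracted initial slopes, diluting if necessary until rate is proportional to concentration. Mouse MMP9 does cleave gelatin, so a loss there means something.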